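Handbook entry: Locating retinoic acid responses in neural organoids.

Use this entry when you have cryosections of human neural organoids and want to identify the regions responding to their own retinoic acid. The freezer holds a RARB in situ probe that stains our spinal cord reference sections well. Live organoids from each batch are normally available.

1. Add targets with different response elements, such as CRABP2, because one target can miss activity. In the late chick tailbud, RARβ (DR5 element) stays weak where Crabp2 (DR1/DR2) reveals signalling.
2. Treat sibling organoids with retinoic acid receptor antagonists or vehicle, because reference sections cannot establish sensitivity in organoids.
3. Develop both groups together, so that colour differences reflect treatment.
4. Map each region using only targets whose staining falls there under blockade, since CRABP2 may also have blind spots.
5. Label regions without a validated target as unresolved, because blankness alone cannot establish inactivity.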